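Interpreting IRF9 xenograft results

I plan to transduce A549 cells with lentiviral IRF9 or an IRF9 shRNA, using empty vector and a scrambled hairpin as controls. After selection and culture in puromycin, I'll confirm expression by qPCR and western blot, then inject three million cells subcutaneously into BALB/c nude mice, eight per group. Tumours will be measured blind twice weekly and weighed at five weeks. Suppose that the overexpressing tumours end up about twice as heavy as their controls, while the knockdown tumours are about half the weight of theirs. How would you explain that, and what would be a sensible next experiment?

Let's imagine that our conclusion proves wrong despite good qPCR and blots. What could those checks have missed? They precede injection, so expression might drift during five weeks without puromycin. But integrated lentiviral constructs usually persist over that period, and fading would shrink the differences. It couldn't readily produce twofold changes in opposite directions, so we would at worst be underestimating the effect.

We also can't see off-target silencing with a scrambled control. That is a real possibility for one hairpin, and it could halve growth. However, it wouldn't explain the heavier overexpressing tumours. We would need a second, independent artefact pointing the other way, which is much less likely than one IRF9 effect, especially with pooled transductants.

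So we should conclude that IRF9 promotes A549 tumour growth in these mice. It probably acts through transcription with STAT2, with or without STAT1, although weight alone can't distinguish proliferation, survival and host support, and nude mice say little about T-cell immunity. Next, we should rescue the knockdown with hairpin-resistant IRF9 at near-normal levels, expecting growth to recover. Meanwhile, we can examine the harvested tumours for IRF9, Ki-67 and cleaved caspase-3, and use RNA sequencing to find targets that move oppositely in the two arms.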